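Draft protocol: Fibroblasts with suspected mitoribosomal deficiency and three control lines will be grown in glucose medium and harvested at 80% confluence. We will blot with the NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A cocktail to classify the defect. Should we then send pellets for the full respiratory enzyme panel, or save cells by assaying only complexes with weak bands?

Comments: The second option accepts one visible part as proof of the whole, which hides any failure that spares that part. In worm embryos, for instance, gut nuclei can reach their proper positions although their cells never rotate. Here, a reassuring MT-CO2 band could reduce a combined deficiency to an apparent isolated complex I defect.

Despite being made by mitoribosomes, MT-CO2 can stay normal in such fibroblasts when complex IV is deficient. How often is unknown, so amend the draft as follows.

1. Request the full enzyme panel regardless of the blot.
2. Probe nuclear-encoded COX4 on a second membrane, and never use it as the loading control.
3. Report complex IV as unaffected only when activity and several subunits are normal.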